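Picking colonies is meant to tell you which Campylobacter types live in a chicken's gut. Yet every pick can be one type while another, just as abundant, grows on the same plate, possibly because it seldom forms tidy colonies.

Plant biologists meet something similar when tracing pathogen proteins into leaf vesicles. Discard the medium-speed pellet on the way to a faster spin, and most recoverable signal goes too, probably because it sits in larger compartments. In both cases, handling decides what gets seen.

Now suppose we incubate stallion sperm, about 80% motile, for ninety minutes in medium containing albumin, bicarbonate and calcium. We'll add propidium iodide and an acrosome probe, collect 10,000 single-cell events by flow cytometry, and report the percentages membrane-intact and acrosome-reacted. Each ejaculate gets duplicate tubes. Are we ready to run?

Notice that we measure only cells travelling alone, then describe the whole tube. Whenever admission to a measurement depends on the trait being measured, the proportions shift. Our single cells are the tidy colonies, and anything larger is the discarded pellet. In this capacitating medium, motile sperm stick head to head while dead ones tend to separate, so we would call a healthy sample damaged.

Live staining here understates membrane integrity by roughly 20–30 percentage points and inflates total acrosome reaction. Breaking up clumps injures live membranes, so record viability first. Stain for thirty minutes with a fixable viability dye, fix in 2% paraformaldehyde, and wash. Disperse with 1% Triton X-100 for ten minutes, wash again, and stain acrosomes with FITC-PSA in Accumax. Measure total motility on a separate, unfixed aliquot. If percent intact falls more than about four points below it, look for remaining clumps under the microscope.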